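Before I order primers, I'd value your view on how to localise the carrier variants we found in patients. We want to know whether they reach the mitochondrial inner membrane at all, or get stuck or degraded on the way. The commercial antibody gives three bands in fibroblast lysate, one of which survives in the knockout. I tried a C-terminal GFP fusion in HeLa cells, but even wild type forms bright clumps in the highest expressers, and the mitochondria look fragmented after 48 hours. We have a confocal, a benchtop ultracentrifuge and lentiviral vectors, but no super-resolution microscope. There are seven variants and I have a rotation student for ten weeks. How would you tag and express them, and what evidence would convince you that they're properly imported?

I'd use a single C-terminal HA tag on a short glycine-serine linker, in a doxycycline-inducible lentivirus. Your clumps and fragmentation probably reflect overexpression plus bulky GFP. Transduce your knockout cells at an MOI around 0.3, select pools, and titrate doxycycline (try 10 to 200 ng/ml for 24 hours). First confirm that tagged wild type localises and rescues any knockout phenotype. If it doesn't, move the tag to the N terminus, as most carriers lack a cleavable presequence.

Screen all seven by blotting and confocal imaging against TOM20. That shows mitochondrial targeting, but can't resolve the two membranes.

What would convince me is proteinase K protection in isolated mitochondria (about 50 µg/ml, 20 minutes on ice). Carrier termini normally face the intermembrane space, so the tag should survive in intact mitochondria and disappear after hypotonic swelling. Use TOM20, TIM23 and HSP60 as controls, plus a Triton lane. Then show that it stays in the pellet after extraction with 0.1 M sodium carbonate, yet dissolves in mild detergent, since aggregates also pellet.

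For weakly expressed variants, check mRNA, then try six hours of MG132. Recovery suggests proteasomal disposal, while no recovery leaves mitochondrial proteases possible.

Allow four weeks for cell lines, two for screening and four for biochemistry. Ordering the variants as synthetic genes now would save your student most of the cloning.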